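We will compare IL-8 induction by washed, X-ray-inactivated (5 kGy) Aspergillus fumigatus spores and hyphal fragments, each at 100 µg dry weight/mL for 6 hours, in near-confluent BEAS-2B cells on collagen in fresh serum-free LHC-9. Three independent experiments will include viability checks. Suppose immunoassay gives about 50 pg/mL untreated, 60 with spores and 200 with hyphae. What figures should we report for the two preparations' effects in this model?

The untreated cells already release about 50 pg/mL, so each preparation's effect is its rise above that baseline. Before taking those rises at face value, I would consider whether anything could be hiding a spore response or distorting the comparison.

One possibility is loss of IL-8 through fungal proteases or adsorption to the particles. For spores to be truly as active as hyphae, about 70% of the IL-8 in the spore wells would have to disappear. Washing removes most secreted proteases, inactivated material should make little more, and resting spores are an unlikely source of such a large selective loss. Cell death could also lower secretion, but damage on that scale should show in your viability checks.

The other consideration is that inactivated spores stay covered by their rodlet layer, whereas live ones would swell and expose wall polysaccharides, and hyphal fragments expose these from the outset. That could explain much of the gap, but it is a real property of the preparations you set out to compare. Likewise, equal dry weight does not mean equal particle number or surface area, but it is a legitimate dose basis when stated. Neither point changes your figures.

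I would report hyphal fragments as giving about 4-fold the untreated IL-8 level, an increase of 150 pg/mL or 300%, and spores as giving about 1.2-fold, an increase of 10 pg/mL or 20%. Give the raw concentrations alongside, with the spread across the three experiments. Describe the spore effect as little or no induction unless that spread supports a real rise, and avoid calling hyphae 15 times more potent, since that ratio rests on an uncertain 10 pg/mL at a single dose. State that the figures apply to washed, X-ray-inactivated material at 100 µg dry weight/mL for 6 hours in BEAS-2B cells in serum-free LHC-9.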